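Inactive tetanus toxin has one job in fly research: to show how an animal behaves when its neurons make a foreign protein but keep signalling. Yet larvae expressing it can lose some of their attraction to pheromones, perhaps through indirect toxicity. Measured against them, truly silenced larvae seem less impaired than they are.

Immunologists have their own stand-in, a short DNA strand used as the blank for a receptor blocker. At one dose it can provoke cytokine release, flattering the blocker. At a higher dose it can inhibit release, disguising the blocker's effect. That second error is the one shared with the flies: a dummy that imitates the treatment makes the treatment look small.

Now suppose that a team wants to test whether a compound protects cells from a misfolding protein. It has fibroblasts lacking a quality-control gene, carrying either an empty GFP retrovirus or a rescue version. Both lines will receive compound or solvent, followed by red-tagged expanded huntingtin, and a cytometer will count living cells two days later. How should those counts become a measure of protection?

The tempting yardstick is a dummy protein, either the tag or normal-length huntingtin. But like the inactive toxin, it still has to be made and handled. Cells with faulty protein quality control can die from normal huntingtin, and even from a fluorescent tag once they carry a GFP vector. Dividing by those wells would hide both the knockout's frailty and the benefit of rescue. A compound that saved test and control cells alike might appear useless.

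The evidence comes from a single gene, so the team should measure the problem in its own cells. For each line, with and without compound, it needs four sets of wells: transfection reagent without DNA, tag, normal huntingtin and expanded huntingtin. After checking the raw reagent-only values for unequal damage, it should divide every construct's viability by the matching reagent-only figure. The tag earns a place as denominator only if it scores near one throughout.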